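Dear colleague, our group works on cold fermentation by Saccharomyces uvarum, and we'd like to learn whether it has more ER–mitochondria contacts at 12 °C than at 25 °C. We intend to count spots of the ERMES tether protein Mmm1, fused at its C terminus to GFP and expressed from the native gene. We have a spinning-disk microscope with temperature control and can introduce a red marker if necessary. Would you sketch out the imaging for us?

Start by finding out whether your spots are on mitochondria. In Saccharomyces cerevisiae W303, C-terminally tagged Mmm1 forms spots away from mitochondria, lacking detectable ERMES partners, in about a quarter of cells. That isn't established for your species or for cold growth, but if it happens more at one temperature, you could mistake it for a change in contacts.

1. Introduce a red matrix marker that clearly shows small mitochondria.
2. At each temperature, image about 100 live cells from top to bottom in 0.2–0.3 µm steps.
3. Inspect separate planes, since projections create false overlaps. Accept spots bordering a mitochondrion.
4. Keep Mmm1-GFP if both cultures are essentially free of detached spots.
5. Otherwise, tag Mdm12 or Mdm34 C-terminally at its native locus and repeat the inspection at both temperatures.

If you cannot replace Mmm1, try counting only mitochondrial spots, ideally confirmed with a second subunit. Report the proportions of spots dropped and cells affected, because dim contacts could be dropped too. Give your first microscope session to the two-colour check.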